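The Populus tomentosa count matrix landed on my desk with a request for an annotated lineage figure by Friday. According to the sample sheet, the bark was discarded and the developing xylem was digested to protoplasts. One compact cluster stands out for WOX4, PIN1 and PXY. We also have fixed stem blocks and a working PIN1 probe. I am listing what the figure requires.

The discarded bark matters most, because it probably carried off the initials. Near-absent ANT and PEAR1 would support that. My compact cluster might then be ray parenchyma, which expresses the same three markers but belongs at the end of a lineage. PIN1 staining beside the cambium would settle nothing, as rays are there too.

Before drawing any direction, I need whole transcriptomes of microdissected poplar rays, vessels and fibers, ideally from our internodes. For each cluster, I will ask which reference correlates best and which shares the most upregulated genes. Agreement gives me an endpoint. Ray and fusiform starting points must then be sought among the leftover clusters.

If I cannot get references in time, I will score the compact cluster for photosynthesis genes and try our probe on tangential sections. I want those checks anyway, since reports from other labs conflict. A photosynthetic program plus signal along rays earns the label "putative ray parenchyma," with development pointing into it. Anything ambiguous means Friday's figure goes out with that identity open and no arrows.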